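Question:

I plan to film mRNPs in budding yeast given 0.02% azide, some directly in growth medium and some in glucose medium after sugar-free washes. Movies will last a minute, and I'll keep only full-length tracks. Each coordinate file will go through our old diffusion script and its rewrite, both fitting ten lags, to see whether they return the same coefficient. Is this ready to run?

Best answer: Most people would ask about bleaching cutting tracks short, but you're keeping only complete ones.

More interesting is that your samples have different pasts, which can persist into an otherwise uniform assay. Mice housed alone before watching others learn a fear, for example, later freeze less than group-housed observers, for reasons unknown. In yeast, azide added directly slows mRNPs about twice as much as it does after a wash, probably through greater acidification.

That will very likely happen in your movies. To mislead you, though, it would have to differ between the things being compared, and your two scripts receive identical coordinates. Whatever delivery does to a cell, correct implementations of the same calculation must agree about it. Go ahead with both preparations as planned, run each file through both scripts, and compare the coefficients file by file.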